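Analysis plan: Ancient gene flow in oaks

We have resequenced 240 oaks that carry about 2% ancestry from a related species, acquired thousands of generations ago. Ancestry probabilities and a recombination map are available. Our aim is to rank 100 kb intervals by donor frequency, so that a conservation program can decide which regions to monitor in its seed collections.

We will first establish the scales at which different callers agree. We will grid each caller's frequencies, apply the maximal overlap Haar wavelet transform, and correlate coefficients between callers at each scale, using posterior means and several thresholds. For ancient, scarce ancestry, agreement may be weak at 100 kb and good only beyond several megabases. That boundary is not universal, so our comparison will set the ranking interval. Because low recombination makes tracts easier to detect, we will treat fine-scale enrichment there as a suspected artifact, especially if it varies with caller or threshold.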